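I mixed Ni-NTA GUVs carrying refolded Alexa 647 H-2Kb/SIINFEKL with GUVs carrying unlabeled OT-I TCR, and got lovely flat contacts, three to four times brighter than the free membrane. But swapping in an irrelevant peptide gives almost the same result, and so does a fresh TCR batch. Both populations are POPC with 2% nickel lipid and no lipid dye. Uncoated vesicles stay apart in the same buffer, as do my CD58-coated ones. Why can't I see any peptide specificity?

Most likely you are looking at pairs of pMHC vesicles. Refolded, labeled class I pMHC can bind itself across nickel vesicles and gather at the contact without any TCR, probably because membranes concentrate and align it enough for weak interactions to add up. That would explain why neither peptide nor TCR batch matters, while uncoated and CD58 vesicles stay apart. Label on both membranes would only double the brightness, so three- to fourfold suggests the pMHC really is being trapped.

The quickest test is to image the pMHC vesicles alone at the same loading. Divide the contact intensity by the sum of the two free membranes, all background subtracted. Simple overlap gives 1, and anything clearly higher is your receptor-free baseline. Then put a trace of a spectrally separate lipid dye in the TCR vesicles, and score pMHC/pMHC and pMHC/TCR contacts separately. Specificity may have been there all along in the mixed pairs, and an excess of TCR vesicles will give you more of them. Self-binding alone is no reason to discard the batch, though whether it is native or comes from refolding, dye or aggregation is unclear.

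If mixed pairs also ignore the peptide, test each population against dyed bare nickel vesicles, and pMHC against plain POPC.

1. If pMHC sticks to bare nickel but not POPC, suspect aggregates bridging through their His tags. Gel filter it after labeling, use the monomer peak fresh, and block spare nickel on both populations with a small, inert His-tagged protein. Reducing nickel lipid to 1% also helps. Try 10 to 20 mM imidazole, checking that the coats survive.

2. If pMHC also sticks to plain POPC, or to unrelated protein coats, it is probably partly unfolded or overlabeled. Aim for at most one dye per molecule, keep about 1 µM of the matching peptide present, and add 0.1% BSA. Compare with unlabeled pMHC in transmitted light.

3. If TCR sticks to bare nickel vesicles, check whether both chains are tagged, which would affect every batch. Use a singly tagged, monomeric preparation.

4. If adhesion needs both pMHC and TCR, check your negative control. If you made it by peptide exchange, residual SIINFEKL could be enough at these densities. Stain with 25-D1.16, and refold directly with an irrelevant peptide such as VSV8.

Then titrate pMHC down in threefold steps. Specific contacts should need SIINFEKL and be blocked by preincubation with 25-D1.16 Fab. If tag bridging persists, anchor the proteins covalently through single cysteines on maleimide lipid, which removes nickel altogether, and repeat the pMHC-only check.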